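A 100 mg silicone sheet left in homogenized tissue may gain less than a milligram of fat. That fat carries pollutants, which the analyst then wrongly credits to the silicone. Uptake varies among organs, possibly because their fats differ, so each sheet needs its own correction.

In general, material that travels with a sample adds to its signal, and unequal amounts distort comparisons.

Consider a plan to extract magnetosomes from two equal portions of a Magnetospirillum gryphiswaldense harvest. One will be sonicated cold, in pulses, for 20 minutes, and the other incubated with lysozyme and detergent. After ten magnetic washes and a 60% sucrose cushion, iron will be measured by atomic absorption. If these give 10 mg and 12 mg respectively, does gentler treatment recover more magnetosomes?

The assay again counts everything that reaches the tube, passengers included. Free magnetosomes correspond to the silicone, and unlysed cells to the fat with its extra load. These cells are magnetic and can come through washes and cushion alike. Because magnetite may make up only 25–45% of their iron, each can contribute two to four times as much as a lysed cell.

At 90% lysis, about what lysozyme achieves, total iron would overstate free magnetosomes by roughly 25–45%, given equal recovery. The 12 mg could thus represent only 8.3–9.6 mg. Sonication, at 99% lysis or better, would leave at least 9.6 of its 10 mg genuine. The apparent winner may be the loser.

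These estimates are not validated corrections, so unlike the sheets, the batches should not simply be adjusted by formula. Withhold the conclusion, count cells before and after disruption in each batch, and examine many low-magnification electron microscopy fields. If whole cells appear, repeat disruption and purification before assaying iron.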